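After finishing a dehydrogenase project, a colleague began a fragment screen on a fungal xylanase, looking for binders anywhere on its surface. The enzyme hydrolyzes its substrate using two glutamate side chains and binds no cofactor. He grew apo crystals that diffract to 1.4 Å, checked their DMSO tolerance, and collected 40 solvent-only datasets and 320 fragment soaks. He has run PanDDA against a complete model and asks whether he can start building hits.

PanDDA detects density that departs from the average over many crystals, so the unbound protein must look locally the same from one crystal to the next. Apo crystals can break this requirement when an enzyme lacks a cofactor that normally holds nearby loops in place. The loops then vary and generate false events, even at high resolution, and co-crystallizing with saturating cofactor is the sensible default.

This xylanase binds no cofactor, so none of its loops has lost that support. Here, apo simply means that the substrate cleft is empty, which is what a fragment screen needs. His choice of crystals was right, and adding a sugar or inhibitor would only block sites he wants to sample.

He should start building. As in any screen, he should inspect each event map, accept fragments whose shapes and contacts fit, and refine the bound models. Leftover density beside a convincing ligand deserves a look, because fragments can stabilize real alternative conformations. An activity assay will then show whether any of the binders also inhibit.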